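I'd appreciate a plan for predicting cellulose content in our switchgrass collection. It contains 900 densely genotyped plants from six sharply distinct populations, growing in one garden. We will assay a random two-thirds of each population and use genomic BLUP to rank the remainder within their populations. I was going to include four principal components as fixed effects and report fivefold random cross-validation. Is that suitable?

Yes, it is. Fixed components become a risk when you rank a strongly differentiated switchgrass population that contributes nothing to training. Reports on that differ among labs, and anyone in that position should check by excluding whole populations. You are assaying two-thirds of every population, so each unmeasured plant will have plenty of its own population in the model. Under those conditions, fits with and without components are nearly level.

Adjust the cellulose values for garden blocks and assay batches, spreading each population across the batches. Compute the relationship matrix and your four components from all 900 genotypes.

Next, divide the assayed plants randomly into five folds and predict each from the other four. This mirrors your real task, since the unassayed plants are also a random sample of the same populations. Report the correlation between predicted and measured cellulose within each population, as that is where you will compare plants.

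Then fit your proposed model to all 600 assays and rank the remaining 300, including the fitted component contributions in their predictions.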